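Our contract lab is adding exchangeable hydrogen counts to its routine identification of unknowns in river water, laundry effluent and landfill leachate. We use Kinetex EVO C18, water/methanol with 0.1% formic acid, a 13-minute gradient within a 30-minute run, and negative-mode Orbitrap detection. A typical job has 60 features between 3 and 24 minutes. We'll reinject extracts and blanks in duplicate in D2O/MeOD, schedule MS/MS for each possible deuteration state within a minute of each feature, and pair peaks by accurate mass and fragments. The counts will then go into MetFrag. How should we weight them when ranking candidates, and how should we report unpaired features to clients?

How much weight a count deserves depends on whether the right peaks were paired, and your one-minute window puts that at risk. The gradient ends at about 13 minutes, yet features run to 24, so the late ones presumably elute during a hold. A gradient compresses small differences in retention, whereas a hold lets them accumulate. Deuterated solvents alter both partitioning and acid dissociation, and strongly retained anions, including the surfactants likely in laundry effluent and leachate, could move by more than a minute. I can't predict the size of the shift, but duplicates would miss the same peaks, and a neighbouring isomer could be paired instead.

Back-exchange is a smaller concern, because the deuterated eluent overwhelms the protons from ordinary formic acid and a small injection. Carbon-13 peaks lie about 2.9 mDa from deuterium peaks and should be distinguishable for small molecules at high Orbitrap resolution. Ionisation is a matter of bookkeeping: an [M−D]⁻ ion shows one fewer exchange than the neutral molecule, so a simple sulfonic acid can correctly show no mass shift. Slowly exchanging sites and activated carbon-bound hydrogens can still put a count off by one, which argues against using it as a hard filter.

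Make the first deuterated injection a full-scan survey, search the whole run for each feature's possible masses, and schedule MS/MS at the times actually observed, using fragments and elution order to settle pairings. In MetFrag, treat the count as a soft score, starting at perhaps half the fragmentation weight as a matter of judgement, and omit it when pairing is ambiguous. Report anything still unpaired as "exchangeable hydrogen count not determined", with the reason and its conventional identification confidence unchanged. Clients should never be left to read a missing partner as zero exchangeable hydrogens.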